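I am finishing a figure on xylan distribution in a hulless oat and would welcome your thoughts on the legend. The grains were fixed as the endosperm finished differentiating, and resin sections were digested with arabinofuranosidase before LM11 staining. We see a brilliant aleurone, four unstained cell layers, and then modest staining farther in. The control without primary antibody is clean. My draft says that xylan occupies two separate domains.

Those four unstained layers sit exactly where oat xylan remains hidden after arabinose removal. Such walls label strongly after NaOH, probably because it strips acetyl groups that your enzyme leaves behind. Your two domains may well be continuous, so hold the legend until you have tried alkali.

Soak fresh sections in 2 M urea for 30 minutes and wash with PBS. Divide them among buffer, arabinofuranosidase and NaOH. For the last, begin around 0.1 M for 30–60 minutes at room temperature, adjusting to the gentlest exposure that gives plateau staining on undamaged sections. Wash until neutral, block with 1% BSA in PBS for 30 minutes, and leave in LM11 for at least an hour at room temperature, then overnight at 4 °C.

Photograph those four layers at one fixed exposure. Any new staining should vanish with xylanase, and also when the antibody is preabsorbed with wheat arabinoxylan. Make the NaOH image your main panel, describing it qualitatively. Alkali loosens walls in other ways too, so offer acetylation only as the probable explanation.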